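How much sits in a place depends on departures as well as arrivals.

A drug that stops immune cells shedding the receptor CD16a preserves it in blood, yet cells within tumours can display less. Production and internalisation probably change there too, making a working drug look ineffective.

Another receptor, IL-10RB, is rarely photographed in compartments carrying the autophagy marker LC3, probably because it passes through quickly. Slowing traffic with a drug exposes substantial overlap, so ordinary images understate how much is delivered.

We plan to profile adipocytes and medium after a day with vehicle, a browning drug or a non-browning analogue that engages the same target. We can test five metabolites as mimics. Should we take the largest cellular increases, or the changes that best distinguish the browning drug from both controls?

Again, one pool is standing in for a flow, and rapid exit could hide our best candidate.

| Amount seen | Possible unseen loss | False verdict |
|---|---|---|
| Surface CD16a | Internalisation | Drug failed |
| IL-10RB overlap | Onward traffic | Little delivered |
| Cellular metabolite | Export | Not worth testing |

Take the second option. A metabolite that falls in cells can still cause browning when added, possibly because it is being secreted. No trapping drug is needed to look for it. Rank first the rises and falls absent with the analogue, integrate each in the raw medium data without a threshold, and promote those increasing outside before choosing five.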